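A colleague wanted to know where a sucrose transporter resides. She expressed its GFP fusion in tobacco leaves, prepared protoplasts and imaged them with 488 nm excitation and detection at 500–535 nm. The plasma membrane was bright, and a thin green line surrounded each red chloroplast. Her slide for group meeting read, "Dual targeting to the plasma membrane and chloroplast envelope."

Her images support only the plasma membrane. At those settings, chloroplast autofluorescence can form a green outline, even though chlorophyll emits mainly red light. She should measure green-channel fluorescence lifetimes at the outline, plasma membrane and chloroplast interior. GFP typically gives 2–3 ns, while autofluorescence usually decays faster. Without lifetime hardware, she can use spectral unmixing against GFP and unlabeled chloroplasts. The envelope becomes a candidate only if the outline matches her own GFP reference. Meanwhile, the slide should call it possible autofluorescence.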